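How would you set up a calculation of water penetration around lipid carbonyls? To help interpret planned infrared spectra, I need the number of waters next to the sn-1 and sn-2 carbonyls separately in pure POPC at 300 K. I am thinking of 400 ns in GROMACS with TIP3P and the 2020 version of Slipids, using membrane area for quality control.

Use the original Slipids POPC for this. Your comparison depends on how deeply each carbonyl sits, and in this bilayer the 2020 version puts them at the same depth, whereas the original buries sn-1 further. The update also reproduces sn-1 order less accurately. Membrane area is alike in both and will not alert you.

You will give up the update's better headgroup and glycerol order, which deserves a sentence in your paper. Load the original, set both cutoffs to 1.4 nm with particle-mesh Ewald and dispersion corrections, and count waters from that trajectory.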